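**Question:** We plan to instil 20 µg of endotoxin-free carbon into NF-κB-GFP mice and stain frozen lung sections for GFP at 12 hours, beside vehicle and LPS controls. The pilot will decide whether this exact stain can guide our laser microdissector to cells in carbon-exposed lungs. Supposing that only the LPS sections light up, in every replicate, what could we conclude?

**Best answer:** You could conclude that the stain won't guide your instrument.

Your design resembles a risky one, since a detector validated on a powerful stimulus can miss a gentle one. Carbon can inflame a lung while GFP staining stays blank, probably for lack of sensitivity, which is why responding cells are identified by qPCR of purified populations.

That only misleads, though, when invisibility is taken for inactivity. Your decision concerns visibility itself. Whether the cells are resting or responding faintly, the microdissector has nothing to aim at. Run the pilot as planned, and if the carbon sections match vehicle, drop this stain as your guide.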